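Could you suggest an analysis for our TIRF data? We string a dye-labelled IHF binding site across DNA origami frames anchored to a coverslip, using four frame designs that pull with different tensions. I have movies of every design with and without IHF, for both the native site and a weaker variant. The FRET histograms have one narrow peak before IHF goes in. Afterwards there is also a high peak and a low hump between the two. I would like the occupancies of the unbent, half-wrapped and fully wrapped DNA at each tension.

Every molecule that has met IHF was sitting in a frame. Protein and origami together can produce mid-FRET background, which your protein-free movies cannot reveal, so the half-wrapped assignment is still untested.

First, tether the same labelled sites directly to the coverslip. Image them with and without IHF, matching buffer, concentrations and trace selection, to locate the unbent and bent peaks. Also image a frame with its tension released.

If the hump is missing from the plain duplexes but persists for both sites in all frames, including the slack one, treat it as background. Estimate its area from normalised histograms with well-separated outer peaks, and hold that area constant in every three-Gaussian fit of frames with IHF. Leaving it out can distort the outer peaks, while letting it float can absorb real signal. Report f = A_bent/(A_bent + A_unbent), inspect the residuals, and check that other plausible areas give the same conclusions.

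If the hump appears without frames, or tracks tension, leave its area free and investigate partial wrapping, dye effects or exchange within a camera exposure.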